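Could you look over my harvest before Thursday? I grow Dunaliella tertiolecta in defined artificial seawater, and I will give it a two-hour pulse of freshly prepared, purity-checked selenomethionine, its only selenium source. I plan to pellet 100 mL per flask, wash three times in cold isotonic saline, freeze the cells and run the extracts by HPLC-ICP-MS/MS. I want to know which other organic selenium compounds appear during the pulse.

Your saline washes suit this experiment. The harvest needs changing when cells are grown with selenite, which can stay bound to their surfaces through saline washes and then be counted as intracellular. In that case, adding 25 mM phosphate to each of three centrifugal washes removes more of it. Your only source is selenomethionine, so there is no added selenite for phosphate to displace.

Go ahead as follows.

1. Match the saline to the osmolality of your medium and chill it.
2. Pellet the cells gently at 4 °C, since Dunaliella has no rigid wall.
3. Resuspend and spin three times, removing the supernatant carefully to dilute away trapped medium.
4. Freeze the pellets immediately in liquid nitrogen, keeping handling time equal across flasks.
5. Analyze the extracts alongside unpulsed cells and dosed medium incubated without cells.

Those controls will help you separate products of metabolism from compounds that were already present or formed in the medium. Check new peaks against standards, and treat assignments based only on retention time as provisional.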